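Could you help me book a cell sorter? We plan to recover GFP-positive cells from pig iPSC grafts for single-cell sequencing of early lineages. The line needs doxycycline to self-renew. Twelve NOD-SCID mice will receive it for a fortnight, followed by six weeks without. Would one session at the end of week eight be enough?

Your date puts collection long after the cells lose what sustains them. Settling into a new site doesn't necessarily free a population from its old requirements, and it may dwindle while you wait for it to mature.

These grafts can lose nearly 90% of their volume in one week off doxycycline, probably through continued reliance on the transgenes. Yours would start tiny, so you could have little to sort, and mistake lost lineages for ones that never formed.

Book by tumor size instead. Supply 2 mg/mL doxycycline in the water until each graft nears 10 mm, within humane limits, then stop and sort seven days later. All three germ layers can show markers by then. Growth takes about seven weeks, on limited evidence, so reserve several movable slots around week eight. Measure daily after withdrawal, and bring a session forward if the diameter halves or drops to 5 mm.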